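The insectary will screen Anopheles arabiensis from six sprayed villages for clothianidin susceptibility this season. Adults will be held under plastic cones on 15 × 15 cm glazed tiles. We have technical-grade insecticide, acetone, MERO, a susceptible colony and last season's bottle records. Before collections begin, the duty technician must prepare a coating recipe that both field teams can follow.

Build the recipe from a new calibration on tiles. Converting bottle doses by area is reasonable for insecticides in acetone alone, but those dependent on MERO may need roughly 10–200 times as much. Last season's dose could therefore make every village appear resistant.

1. Make up 2000 ppm MERO in acetone and check colony survival on tiles coated with this alone. Once tolerance is confirmed, use it throughout. Clothianidin responds far more strongly to MERO concentration on tiles than in bottles, so changing it later means starting over.
2. Dissolve clothianidin at 10 mg/ml in this diluent and make seven successive fivefold dilutions. Apply 1.125 ml per tile. Each tile covers 0.0225 m², so the dose in mg/m² is 50 times the concentration, giving 500 down to 0.0064 mg/m². We need this breadth because existing guidance is sparse and may not hold for our species.
3. Dry the tiles for one hour, expose colony adults for 30 minutes and record mortality at 24 hours. Time every batch alike so that differences reflect dose.
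4. Test intermediate concentrations across the rising part of the curve, then repeat with newly coated sets. Performance can vary between coatings, so require a plateau near complete mortality in each.
5. Fit the curve and take twice the dose predicted to kill 99.9%, the conventional margin for a discriminating dose. Divide by 50 and write the resulting mg/ml on both teams' sheets. Include the MERO level, volume and timings, since this provisional dose applies only under those conditions.
6. Pair village tests with standard bottles, and put colony mosquitoes through both formats, because bottles can also underperform. Colony survivors cast doubt on the assay. Topical dosing avoids the surface and helps establish whether delivery is at fault.
7. Use the standard assay results in the season's resistance report, because there are no validated discriminating doses for tiles.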